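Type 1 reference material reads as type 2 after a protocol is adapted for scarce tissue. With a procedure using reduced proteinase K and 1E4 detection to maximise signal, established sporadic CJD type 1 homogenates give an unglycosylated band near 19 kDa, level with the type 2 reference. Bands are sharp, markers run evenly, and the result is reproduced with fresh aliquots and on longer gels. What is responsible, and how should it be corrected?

The likeliest cause is incomplete digestion, exaggerated by 1E4. At around 5 to 10 µg/ml proteinase K, type 1 can read as 19 kDa, possibly because 1E4 favours a shorter fragment that more enzyme destroys. A minor species could therefore dominate the blot, however long the gel.

- Confirm this by probing the same digests with 3F4 or type 1 selective 12B2, which should show the 21 kDa band.
- Titrate both references and non-CJD brain across roughly 50 to 400 µg/ml for an hour at 37 °C, choosing a dose where type 1 reads 21 kDa, only type 2 retains the 19 kDa band, and non-CJD is blank.
- If the band persists in type 1, check enzyme activity and buffer pH, then try an independent type 1 reference.

Save tissue by using smaller digests or methanol precipitation after full digestion, and treat any cases called with the adapted protocol as undetermined until retyped.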